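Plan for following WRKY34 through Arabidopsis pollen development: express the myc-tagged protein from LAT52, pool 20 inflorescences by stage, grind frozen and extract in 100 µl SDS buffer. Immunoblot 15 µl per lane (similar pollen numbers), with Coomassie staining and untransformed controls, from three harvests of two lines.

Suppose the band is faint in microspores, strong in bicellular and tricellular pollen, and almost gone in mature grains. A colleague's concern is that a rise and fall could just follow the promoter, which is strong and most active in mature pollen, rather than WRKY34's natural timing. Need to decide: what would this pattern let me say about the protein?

Let's draw two curves across the stages. LAT52 activity starts low around the microspore stage and climbs towards mature pollen. Our protein climbs with it through the bicellular and tricellular stages, then almost disappears.

On the rising side, our colleague has a point. The curves run together, so the faint microspore band could simply reflect little transcription, and we can't infer when native WRKY34 first appears. On the falling side, they run in opposite directions. For the promoter to explain that loss, it would have to shut down just where it is most active. A protein that merely tracked LAT52 would be abundant in mature grains, so something after transcription must be removing it or preventing its replacement.

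Could we just be failing to recover it from mature pollen? Grains are tough, and open flowers shed them. But we would have to lose most of the pollen protein at that stage alone. With similar pollen numbers, frozen grinding, SDS extraction and Coomassie staining, that is unlikely. Untransformed controls identify the band, and agreement between two lines argues against an insertion-site effect.

Might overexpression or the tag create the drop? Excess protein would more readily swamp a removal system and hide a decline. We can't exclude a tag effect, but a small myc tag is an unlikely cause of such stage-specific loss.

So we can say that tagged WRKY34 accumulates in bicellular and tricellular pollen and is lost at maturation despite a promoter that remains active. That supports stage-dependent control after transcription, most plausibly protein degradation, although the blot alone doesn't separate this from reduced translation or transcript loss. Measuring transgene RNA in the same stages would narrow that down. We would need a native-promoter construct to describe the natural onset and abundance, but the promoter concern doesn't undermine the fall.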